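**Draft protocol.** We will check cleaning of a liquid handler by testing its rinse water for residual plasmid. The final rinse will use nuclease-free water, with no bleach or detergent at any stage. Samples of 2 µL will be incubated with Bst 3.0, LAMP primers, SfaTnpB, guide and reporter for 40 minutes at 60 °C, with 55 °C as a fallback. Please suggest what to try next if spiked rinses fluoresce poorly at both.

**Comments.** Cleaning chemicals would ordinarily be the first suspect, but this procedure uses none.

Both settings appear chosen to keep copying efficient, although the answer comes from a different enzyme in the same vessel. Once triggered, an indicator enzyme processes many substrate molecules. Keeping it active therefore tends to count for more than giving it abundant triggers.

Here the triggers are amplicons and the indicator is SfaTnpB. It functions alone at 55 °C, but expect the combined assay to fail at both proposed temperatures. Heat inactivation and inhibition by excess amplicon are both plausible explanations. Either way, a dirty instrument could pass as clean.

The fallback should go below both the nuclease's individual limit and the usual LAMP range, since a reaction with no visible ladder can still fluoresce strongly.

1. Run the complete mix at 42–54 °C in 2 °C increments, with about 1,000 plasmid copies. Score signal above matched no-template controls.
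2. Measure cleavage triggered by heat-inactivated amplicon, with and without primers and polymerase.
3. If they interfere, use about a third of the primers and 30% less polymerase and other LAMP reagents. Use 250 nM nuclease, 750 nM guide and 250 nM reporter.
4. Repeat the cooler settings down to a few copies per microlitre, and select the most consistently sensitive with negative controls, probably near 48 °C.
5. Verify that setting against qPCR on real rinses and related non-target plasmids, since cooling may allow mispriming.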